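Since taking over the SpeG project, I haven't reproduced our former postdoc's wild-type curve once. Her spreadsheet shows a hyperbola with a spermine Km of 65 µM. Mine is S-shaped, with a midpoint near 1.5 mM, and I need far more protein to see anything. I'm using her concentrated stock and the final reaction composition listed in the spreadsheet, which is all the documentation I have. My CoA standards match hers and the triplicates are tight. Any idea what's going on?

I suspect she kept spermine with the enzyme during dilution and started with acetyl-CoA, which the final composition wouldn't show. Spermine binds allosteric sites on SpeG and appears to prime it, though the mechanism is unsettled. If you dilute into plain buffer, that could explain the shape, midpoint and weak activity together.

Dilute her stock to 100 µg/mL in buffer with 4 mM spermine, then make a 40× working stock in 0.4 mM spermine. Preincubate at each test concentration, long enough that rates stop changing, and start with acetyl-CoA. Compare this with your usual method from about 10 µM to 3 mM spermine, counting the 10 µM carryover. Use 1 nM enzyme or less and take several early time points, because primed enzyme can quickly exhaust low spermine. A lag that disappears with pretreatment supports slow activation. Include a third series diluted with 0.01% Triton X-100 in low-binding tubes to test for losses on plastic.

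If neither helps, make fresh spermine from the tetrahydrochloride and check the complete reaction's pH, since CoA standards validate neither. Then consider storage damage, comparing her stock with a fresh preparation by activity and gel filtration.

It is also worth sending her one question: what exactly happened between the freezer and the plate?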